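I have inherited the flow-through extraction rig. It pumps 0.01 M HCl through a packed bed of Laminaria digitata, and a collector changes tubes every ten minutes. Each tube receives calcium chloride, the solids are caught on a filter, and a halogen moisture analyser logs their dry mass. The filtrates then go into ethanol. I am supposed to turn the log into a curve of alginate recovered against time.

The analyser counts everything that calcium brings down. With acid this weak, that could be largely non-alginate, richer in fucose than mannuronic acid, inflating my curve severalfold or possibly beyond tenfold. That estimate is shaky, and composition may change between tubes.

I'll hydrolyse washed solids from each interval, including the ethanol precipitates, because alginate can slip through. Anion-exchange chromatography will tell me what to call each fraction, and a known alginate will give hydrolysis recovery. Then I'll plot washed dry mass × 0.907 × the combined, recovery-corrected mannuronic and guluronic acid mass fractions.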